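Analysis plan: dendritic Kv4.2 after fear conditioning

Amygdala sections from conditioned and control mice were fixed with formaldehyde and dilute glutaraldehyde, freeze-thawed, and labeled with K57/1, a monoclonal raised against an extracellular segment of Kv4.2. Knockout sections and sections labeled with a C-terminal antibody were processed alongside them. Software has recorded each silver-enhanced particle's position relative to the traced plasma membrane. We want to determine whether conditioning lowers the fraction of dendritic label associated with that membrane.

Particles lining the cytoplasmic edge will count as membrane-associated. K57/1 labels that side in fixed rodent amygdala despite its immunogen, so accepting only external particles would misclassify membrane label as an internal pool. Because support for this pattern is limited, we will first plot signed distances at cleanly cross-sectioned membranes, blind to group. The peak must match the C-terminal antibody and disappear in knockouts. We will then fix one counting band around the observed peak, divide particles within it by all dendritic particles for each mouse, and compare these fractions between groups.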